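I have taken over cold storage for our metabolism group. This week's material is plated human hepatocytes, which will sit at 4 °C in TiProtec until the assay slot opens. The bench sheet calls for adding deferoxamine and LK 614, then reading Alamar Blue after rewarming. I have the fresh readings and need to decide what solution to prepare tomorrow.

My eventual signal will come from cells that survive cooling and rewarming well enough to reduce the dye. Iron-driven oxidative injury can lower that signal, which is why the recipe contains chelators. They can become a liability in human lung slices kept cold for three or four weeks and warmed in the same solution. But I am storing hepatocytes, where their protective effect is established. I will add both as written, rewarm as usual, and express the blank-corrected signal as a percentage of the blank-corrected fresh reading.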